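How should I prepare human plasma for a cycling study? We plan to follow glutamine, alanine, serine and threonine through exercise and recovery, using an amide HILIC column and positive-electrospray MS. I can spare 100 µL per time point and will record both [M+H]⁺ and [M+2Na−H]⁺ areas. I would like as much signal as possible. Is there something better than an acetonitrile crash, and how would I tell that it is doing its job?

Use a cation-exchange cleanup, and expect most amino acids that elute after sodium to give bigger [M+2Na−H]⁺ peaks afterwards. It is tempting to read that as failed desalting, but the sodium cluster peak falls more than tenfold at the same time. The sodium band can shut down ionization almost completely, and lifting that suppression probably outweighs having less sodium to form adducts.

Start with your crash, using 300 µL of cold acetonitrile per 100 µL of plasma, and spin it down. Condition a 30 mg Oasis MCX cartridge with methanol and water, apply the supernatant, and collect the flow-through. Follow with 500 µL of methanol and then 500 µL of 1:1 methanol:water, both made up with 0.0125% ammonium hydroxide. Dry the flow-through and both eluates in one tube, then dissolve the residue in 100 µL of 90% acetonitrile. Take a blank through the whole process, since the cartridge contributes early-eluting plasticizers.

To tell whether sodium has gone, overlay the m/z 226.95 sodium formate traces from cleaned and crash-only plasma. To tell whether you have gained, compare the absolute [M+H]⁺ area of each of your four targets, and then its [M+2Na−H]⁺ area. Don't collapse these into a percentage of adduct, which conceals how much signal you have. Protonated gains are concentrated near the sodium and potassium bands, and some reach about two- to sixfold.

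You can see the suppression directly by teeing in labelled analytes after the column while injecting an extract and a solvent blank. For each protonated ion, graph 100 × (extract signal / blank signal) − 100 against retention time. Anything below zero is suppressed.

Before reporting concentrations, test linearity, as sodium adducts can saturate. For example, require five of eight spike levels to read within ±15% of nominal.

With the cluster down and your targets up, put every cycling sample through the cartridge and let the late adducts grow.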